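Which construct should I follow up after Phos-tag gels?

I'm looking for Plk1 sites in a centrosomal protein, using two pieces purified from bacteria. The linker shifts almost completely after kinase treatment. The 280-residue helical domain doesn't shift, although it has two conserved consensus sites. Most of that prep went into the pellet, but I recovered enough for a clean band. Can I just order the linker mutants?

Keep the helical domain in play. It may have misfolded and hidden its sites, and a shorter piece could still be phosphorylated efficiently. How often this happens is unclear, so test it. Express about 120 residues around those sites, cutting in loops, and run that beside the longer version with active and dead kinase. Set the region aside only if short, soluble pieces also fail. If any shifts reproducibly, mutate its conserved sites too, however impressive the linker looks. Then check the native protein, because trimming can uncover normally buried residues.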